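# Separating stable cohesin loading from the gripping intermediate

When you use salt-resistant DNA binding to ask whether cohesin loading needs ATP hydrolysis, an intermediate can pass for the finished product. With hydrolysis blocked by ADP·BeF₃, purified fission yeast cohesin and its loader form a gripping state that already encircles DNA, although the DNA is outside the main SMC ring. Like ATP-loaded cohesin, it stays on closed DNA through cold 500 mM NaCl washes. Counting everything that survives as loaded therefore makes hydrolysis look dispensable. High salt also removes the intermediate from linear DNA, so a linearization control is unlikely to separate the two.

After 60 minutes at 32°C in high salt, the intermediate is lost, while ATP-loaded cohesin stays bound.

## Why

The intermediate probably survives cold washes because salt breaks its electrostatic grip while a protein enclosure stays shut. That enclosure could be the channel between the loader and Smc3, or one formed by the kleisin. ATP-loaded cohesin is probably more stable because hydrolysis completes DNA entry into the main ring.

## What to do

1. Assemble ATP, hydrolysis-blocked and no-nucleotide reactions on closed DNA, and wash in cold high salt.
2. Measure one portion immediately.
3. Incubate a second in high-salt buffer at 32°C for 60 minutes. Your 500 mM NaCl wash buffer is a reasonable starting choice. Copy both temperature and duration before varying either.
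4. Hold a third in the same buffer on ice for 60 minutes, then compare retention.

Expect the ATP signal to persist and the blocked signal to fall, showing that cold washes counted a less stable state. If the blocked signal also falls on ice, time in salt is enough. If both signals survive warming, the blocked product is stable or the challenge is too mild. If both fall, suspect too harsh a challenge, material leaving the beads or incomplete loading in the ATP control. Read this as a qualitative test of stability, which does not directly locate the DNA.

## Where it applies

Check the separation first with other species, other analogs or ATPase mutants.

Cold washes remain adequate for detecting loading by wild-type fission yeast cohesin with loader and ATP, and for conditions that already give only background. Comparing closed and linear DNA after high-salt washes still tells you whether DNA is enclosed at all.

When a hydrolysis-blocked reaction survives cold washes, require it to survive the warm high-salt hour before calling it stably loaded.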